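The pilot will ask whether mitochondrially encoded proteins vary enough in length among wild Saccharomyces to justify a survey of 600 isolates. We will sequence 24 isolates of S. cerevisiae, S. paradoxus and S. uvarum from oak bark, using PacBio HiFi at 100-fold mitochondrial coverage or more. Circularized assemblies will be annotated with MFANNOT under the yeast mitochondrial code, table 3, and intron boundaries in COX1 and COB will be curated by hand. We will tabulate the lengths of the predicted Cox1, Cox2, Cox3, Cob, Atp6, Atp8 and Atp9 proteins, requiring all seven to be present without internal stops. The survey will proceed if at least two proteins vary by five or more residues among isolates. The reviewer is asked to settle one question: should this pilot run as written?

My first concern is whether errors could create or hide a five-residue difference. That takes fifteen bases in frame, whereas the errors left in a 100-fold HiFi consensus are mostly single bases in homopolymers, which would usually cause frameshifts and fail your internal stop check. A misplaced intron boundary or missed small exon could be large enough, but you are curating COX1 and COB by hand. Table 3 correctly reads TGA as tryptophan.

Where else could fifteen in-frame bases slip in unnoticed? They could be added at the front of a gene, because a start placed too early leaves the protein present and free of internal stops. Your hand curation covers only intron boundaries, so all seven starts rest on the software's choice.

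That identifies an unchecked step, but gives me no way to tell how often it fails. The rest comes from testing the program, though the evidence so far is limited: under table 3, MFANNOT accepts ATA as a start and misplaces many gene beginnings, although these genes are understood to initiate at ATG. ATA is common in their AT-rich flanks, so isolates with identical proteins but different upstream DNA can be assigned different lengths. Just two affected genes could commit you to 600 isolates.

I would not run the pilot as written. Keep the 24 isolates and the sequencing, but obtain coordinates with table 4, which also reads TGA as tryptophan. Then translate those coding sequences yourself with table 3, so that CTN and ATA get the right amino acids. Before applying your five-residue rule, align the N-termini with curated homologs. An overhang beginning at ATA ahead of the conserved methionine should be corrected before it is counted.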